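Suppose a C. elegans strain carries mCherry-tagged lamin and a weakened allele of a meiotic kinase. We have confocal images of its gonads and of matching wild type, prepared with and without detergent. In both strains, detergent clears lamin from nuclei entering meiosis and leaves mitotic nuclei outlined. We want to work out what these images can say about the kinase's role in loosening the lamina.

Phosphorylation both makes lamin extractable and shifts it inward. Residual activity may accomplish only the first, so measure the shift in unextracted gonads.

An equatorial plane separates rim from interior, and each mean intensity contains lamin plus background. Subtracting and dividing cancels overall brightness, giving Q = (rim − background)/(interior − background). Inward movement lowers Q, so each wild-type gonad should have D = mean transition-zone Q/mean mitotic Q below 1.

Compare D between strains, with gonads as replicates, since no cutoff is established. A rise toward 1 implicates the kinase despite normal extraction.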